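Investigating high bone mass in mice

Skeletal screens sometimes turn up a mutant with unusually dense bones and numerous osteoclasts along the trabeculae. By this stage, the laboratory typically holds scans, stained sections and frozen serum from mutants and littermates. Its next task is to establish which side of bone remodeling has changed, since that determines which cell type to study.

The customary test is serum CTX, but it can exceed twice normal when osteoclasts scarcely resorb. Normalizing to TRAcP 5b is unreliable because the underlying defect may also reduce TRAP secretion.

Test every such line directly. Differentiate precursors on bone slices with M-CSF and RANKL, using spleen cells for both genotypes when bone obliterates the mutant marrow. Express each animal's resorbed area per osteoclast, counted in parallel wells. Resorption is defective when osteoclasts develop but the confidence interval of the mutant/wild-type ratio lies below a margin chosen beforehand from wild-type variation.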